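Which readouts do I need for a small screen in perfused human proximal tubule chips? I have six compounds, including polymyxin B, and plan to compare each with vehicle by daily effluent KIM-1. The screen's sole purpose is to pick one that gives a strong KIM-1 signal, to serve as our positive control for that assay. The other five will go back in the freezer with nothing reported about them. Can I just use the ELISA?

Rank the compounds by their KIM-1 rise over vehicle, using chips as replicates, and look for a large, consistent response. The ELISA is enough for that.

Some compounds kill tubule cells without clearly raising KIM-1, so dead-cell and nuclear counts are needed when a flat reading will be reported as an absence of injury. You are making no such claim. A compound that killed cells silently would be a useless KIM-1 control anyway, so discovering the death could not change your choice. Run the screen as planned and take the strongest reliable responder.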